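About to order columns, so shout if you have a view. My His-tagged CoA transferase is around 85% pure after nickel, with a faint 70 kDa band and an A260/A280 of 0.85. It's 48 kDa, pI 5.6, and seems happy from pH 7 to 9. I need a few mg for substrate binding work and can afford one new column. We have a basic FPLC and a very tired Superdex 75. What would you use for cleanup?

I'd buy a strong anion exchanger, such as a 5 mL HiTrap Q HP. At pH 8 your protein should bind well, nucleic acid will bind much more tightly, and you have a fair chance of separating the 70 kDa band. Even a new Superdex 75 would resolve 48 from 70 kDa poorly, especially as many CoA transferases are oligomers.

Dialyze or dilute into 20 mM Tris pH 8.0 with 50 mM NaCl or less. Load, wash to baseline, and run a gradient to 500 mM NaCl over 20 column volumes at 2 to 3 mL/min, collecting 2 mL fractions. Finish with 1 M NaCl, and keep the flow-through until you've seen the gel. Pool narrowly by purity and activity, aiming for an A260/A280 near 0.6.

Two things might survive that step:

- The 70 kDa band is probably DnaK or ArnA, assuming E. coli expression. DnaK can travel bound to your protein, so try rebinding to nickel and washing with 5 mM ATP and 10 mM MgCl2. Do this before Q on future preps, so that Q removes the ATP. For ArnA, try a shallower salt gradient.
- The extra 260 absorbance is probably a little nucleic acid, which nuclease at lysis and a 0.5 to 1 M NaCl nickel wash will reduce. If it stays with the protein through Q, suspect bound CoA or a CoA ester, which would skew your binding measurements. Family I enzymes can carry CoA covalently, in which case incubation with the acceptor acid followed by dialysis should release it.

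I'd choose a Superdex 200 Increase instead only if you have evidence of aggregation or mixed oligomers. Otherwise, finish by dialyzing into your binding buffer, and save the dialysate for dissolving ligands, particularly for ITC. Start with about three times the protein you need so you can afford to discard the peak shoulders.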